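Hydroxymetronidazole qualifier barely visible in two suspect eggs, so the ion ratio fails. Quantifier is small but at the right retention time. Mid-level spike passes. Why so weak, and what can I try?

Most likely there is just very little there. The qualifier is the weaker transition, so it sinks into the noise first, and a mid-level spike says little about performance at that level. The other candidates are ion suppression in those two eggs, since this polar metabolite elutes early, or an interference on the quantifier with no real residue behind it.

Check how the eggs were stored, too. A month in the fridge can remove most of the hydroxymetronidazole, and a fresh spike won't show that. Freeze what is left at −20 °C now, and re-extract from a portion frozen on arrival if you have one.

I'd then work in this order.

1. Spike blank egg at the suspects' apparent concentration, and at half and double that. If the matching spike also loses its qualifier, you are short of sensitivity. If its qualifier is clear at the same quantifier area, suspect interference.
2. Compare internal standard areas in the suspects and the spike, ideally using labelled hydroxymetronidazole. A marked drop means suppression or poor recovery, and spiking the final extracts will separate the two. With suppression, a two to fivefold dilution sometimes improves signal to noise.
3. For more signal, reinject with only this analyte, the parent and their internal standards, using longer dwell times while keeping 12 to 15 points across the peak. Recheck the qualifier's collision energy. From m/z 188, the usual products are 123, 126 and 144, so see which is cleanest in egg.
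4. If that isn't enough, re-extract a larger portion, say 5 g, with mixed-mode cation-exchange clean-up, since concentrating alone also concentrates the matrix. Reconstitute in mostly aqueous solvent so that you can inject more without broadening the peak.
5. For interference, use a shallower starting gradient or a phenyl-type column and see whether the peak still follows the standard.

Look for parent metronidazole too. It would support a real residue, although its absence doesn't exclude one, as the metabolite usually predominates in eggs.

As they stand, both are suspect but unconfirmed, and I wouldn't widen the ratio tolerance. Verify any method changes with blanks and low spikes before reporting, and state the storage time and temperature. If they still fail, send frozen, light-protected portions to a lab with a more sensitive method.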